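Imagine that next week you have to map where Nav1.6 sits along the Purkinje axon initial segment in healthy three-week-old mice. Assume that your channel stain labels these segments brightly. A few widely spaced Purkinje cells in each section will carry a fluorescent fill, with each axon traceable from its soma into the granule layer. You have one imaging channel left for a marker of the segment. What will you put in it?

Most of you would reach for ankyrin-G, and you would be right.

When does that choice cause trouble? Other neurons have initial segments too, and their ankyrin-G can crowd the granule layer. If you are looking at a thicket of short labeled lines, it can be hard to say which belongs to a Purkinje cell. One option then is Kv1.2, which marks the basket cell pinceau wrapped around the Purkinje segment.

But look at your preparation. You can follow every filled axon from its own cell body, so you already know whose segment you are looking at. The stretch of ankyrin-G inside that fill belongs to that Purkinje cell, however busy the neighborhood. Ankyrin-G also shows where the segment begins and ends, which is just what a map needs.

So collect a confocal stack, trace the axon, and confirm the overlap in single optical planes. Mark both ends of the ankyrin-G stretch and read unsaturated Nav1.6 intensity along it. Give your last channel to ankyrin-G.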